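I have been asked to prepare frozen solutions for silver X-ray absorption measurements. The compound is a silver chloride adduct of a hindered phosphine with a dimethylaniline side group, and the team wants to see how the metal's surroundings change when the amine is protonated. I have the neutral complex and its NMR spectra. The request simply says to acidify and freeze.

I should add one equivalent of HCl in a dry ice bath. With triflic acid, even cold, I could end up measuring precipitated AgCl beside a phosphonium salt. Added chloride seems to preserve the Ag–P bond by forming a zwitterion, so our fits must allow two chlorides on silver. That picture depends on calculations and just one ligand. Before freezing, I will therefore seek a proton-decoupled ³¹P doublet in an aliquot, easing from −70 °C toward −50 °C if the signal is unresolved. Anything warmer could decompose it.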